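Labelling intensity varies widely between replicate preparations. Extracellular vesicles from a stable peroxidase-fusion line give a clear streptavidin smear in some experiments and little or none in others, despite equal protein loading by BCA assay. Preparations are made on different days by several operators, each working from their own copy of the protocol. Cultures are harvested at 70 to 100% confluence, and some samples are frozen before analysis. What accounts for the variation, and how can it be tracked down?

The likeliest cause is differences in the labelling step between operators, especially aged peroxide, poorly dissolved biotin-phenol or inconsistent timing. Order may also differ, as vesicles still in culture medium can label poorly, possibly through dilution. Next is variable vesicle content, because BCA also measures serum protein and debris. Freezing matters mainly if it precedes labelling.

Reblot good and bad preparations for the fusion and a marker such as syntenin. Steady fusion with weak biotin implicates the labelling step. Loss of both indicates poor recovery or purity, while loss of the fusion alone suggests altered expression or sorting.

Compare the protocol copies, including whether labelling precedes or follows pelleting, then have everyone label the same batch side by side. Adopt one version, typically treating the concentrated, intact pellet with 500 µM biotin-phenol, fresh 1 mM peroxide for 60 seconds and fresh quenchers. Harvest at about 80% confluence, freeze only after quenching, and normalise to fusion signal. If expression is drifting, thaw an earlier passage.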